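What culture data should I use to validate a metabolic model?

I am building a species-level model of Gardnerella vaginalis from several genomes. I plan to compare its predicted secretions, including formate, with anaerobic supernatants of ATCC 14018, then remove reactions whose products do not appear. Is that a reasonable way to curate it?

Test the formate prediction against a known secretor, such as UPII 315-A. Anaerobic cultures of ATCC 14018 yield no detectable formate, so your rule would delete a capability that the species has.

Grow both strains in the medium you are simulating, confirm good growth, and subtract uninoculated medium from each metabolite reading. Treat each measurement as evidence about the strain that supplied it, including for products other than formate. Keep formate production in the species model, and restrict its secretion only in an ATCC 14018 version.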